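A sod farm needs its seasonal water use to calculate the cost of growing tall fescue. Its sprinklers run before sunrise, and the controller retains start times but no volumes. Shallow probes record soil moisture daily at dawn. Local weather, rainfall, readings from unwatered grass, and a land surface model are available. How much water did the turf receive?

Each reading arises as y = m(I, q) + ε, where m is modeled moisture, I is the irrigation amount, q is its schedule, and ε is error.

In a linear reservoir, losses are proportional to moisture, so mean input fixes mean moisture regardless of q. That seems to justify constant application. Land surface models are nonlinear, however, and pulses can sustain a higher mean, probably by losing less to evaporation.

Define S = Δmoisture/Δirrigation, obtained by varying the total and averaging moisture at the reading times. A fit under an assumed schedule satisfies

m(I, assumed) + S × (Î − I) ≈ m(I, actual).

The error in the estimate Î is therefore

Î − I ≈ [m(I, actual) − m(I, assumed)]/S.

Evaluate this first, using runs with equal water. Because S can be small, a gap of 0.01 cm³/cm³ can represent 20% or more of seasonal irrigation. Treating morning watering as continuous can add roughly half.

It follows that candidates must use the real days and hours. Since durations are missing here, repeat the retrieval for plausible durations and state the spread. Other offsets are also divided by S, so check the unwatered grass against the model. Rescaling to an unirrigated climatology would remove the wetness being measured.

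Next, draw about 100 amounts per window of 16–24 days. Windows under about 10 days mostly fit initial moisture. A prior with excessive room above the truth converts noise into positive bias, particularly with substantial rain.

Independent Gaussian errors with standard deviation σ give each candidate the weight

w = exp(−Σ(y − m)²/(2σ²)),

summing over the window. Hence Î = Σ(w × water input)/Σw − observed precipitation. Resample states by normalized weight and advance.

The schedule effect is not consistent across labs, and its size needs recomputing for turf. Retrieve synthetic truths with matched and mismatched schedules, and use them to select the window. Score seasonal bias, because multiplying every estimate by 1.5 leaves correlation unchanged.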